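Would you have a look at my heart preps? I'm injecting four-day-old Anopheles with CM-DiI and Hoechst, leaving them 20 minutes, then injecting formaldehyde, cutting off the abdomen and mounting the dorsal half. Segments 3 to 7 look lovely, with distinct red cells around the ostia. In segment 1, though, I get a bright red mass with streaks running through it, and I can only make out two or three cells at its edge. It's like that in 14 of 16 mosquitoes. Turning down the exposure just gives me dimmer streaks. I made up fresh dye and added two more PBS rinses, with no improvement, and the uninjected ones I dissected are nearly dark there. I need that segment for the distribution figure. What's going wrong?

My best bet is flight muscle torn when you cut off the abdomen. CM-DiI is selective for haemocytes in the intact mosquito, but disrupted fibres take it up too, giving a streaky red mass that hides cells in segment 1. The dark uninjected preps argue against autofluorescence. Rinsing won't remove dye from membranes, fixing first is no guarantee, and picking the muscle away damages more fibres.

Count segment 1 before cutting anything. After the 20 minutes, cold-anaesthetise the mosquito and restrain it dorsal side up on a slide, wings aside, without compressing the thorax. Promptly focus through the dorsal cuticle and count within fixed boundaries, confirming nuclei where visible. Then fix and dissect as usual for the other segments.

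Check an existing slide at 40x in transmitted light and the Hoechst channel, focusing through the mass. There are three possibilities worth separating.

- Thick parallel fibres with rows of nuclei, lying above the body wall, indicate flight muscle. Phalloidin on a spare prep will confirm muscle if you're unsure.

- Irregular deposits without matching nuclei suggest dye pooled or precipitated near the injection. Inject more slowly and shallowly, further forward in the thorax, within minutes of diluting the dye. Try half the concentration, checking that counts in segments 3 to 7 hold up.

- Many small, crowded nuclei, perhaps with brown melanin, suggest a real haemocyte aggregate near a wound. Move the injection site and see whether it follows. If it stays, count its nuclei in a z-stack.

Next time, count segment 1 in about eight mosquitoes intact, then dissect and recount the same animals. New streaks and fewer visible cells implicate the dissection. If the mass is already there before cutting, try a smaller puncture further forward. Intact imaging can miss deep cells or those under dark cuticle, so state in the legend how each segment was counted.

Confocal sections may separate the muscle from the cells beneath on your existing slides. Failing that, mark segment 1 as unscorable for those animals, because reporting the two or three visible cells would create a false dip at the front.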